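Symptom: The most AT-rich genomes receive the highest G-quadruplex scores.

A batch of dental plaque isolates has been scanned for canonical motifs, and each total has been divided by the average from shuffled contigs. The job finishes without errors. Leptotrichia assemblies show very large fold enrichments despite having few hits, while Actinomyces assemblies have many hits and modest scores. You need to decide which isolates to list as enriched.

Likely cause: In low-GC DNA, motifs often occupy guanine-heavy patches of a kilobase or longer. Contig-wide shuffles destroy these, leaving a denominator that is too small. Conserving trinucleotides or longer words will not reliably restore them.

Check: Remove motif bases from consideration, then tally runs of three or more guanines per base in five 200-bp bins on either side. Flanks well above the genome average, say double, mean the original null is inadequate.

Fix: Confine dinucleotide-preserving shuffles to adjacent 1-kb tiles, leaving the tiles in position. Produce about 1,000 replicates and count both strands identically. Use p = (1 + replicates at or above the real count)/(1 + replicates). Replace the unstable fold score with log2((real count + 0.5)/(replicate mean + 0.5)) and show the counts. List only isolates that pass, and be prepared to lose well over half.

If the signal remains: Collapse identical motifs and test again. Also compare 200-bp tiles, as no size is known to be best, though these may mask true excess. Passing demonstrates neither selection nor folding.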